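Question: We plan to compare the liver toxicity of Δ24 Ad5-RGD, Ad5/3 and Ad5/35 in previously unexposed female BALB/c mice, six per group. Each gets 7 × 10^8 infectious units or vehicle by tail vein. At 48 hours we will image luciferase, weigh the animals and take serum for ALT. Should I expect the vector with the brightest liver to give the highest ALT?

Best answer: You are judging a whole course of injury from one moment in it. When a treatment can do harm both on arrival and through its later activity, a sample timed for the second process may come after the first has subsided.

Here the arrival is the capsids reaching the liver, which probably explains why Kupffer cells, its macrophages, can die within an hour. The later activity is viral gene expression. With these vectors in BALB/c mice, enzymes can be raised at 12 hours and normal by 48. You may therefore get three unremarkable ALT results and pass a toxic vector. Nor do two- to fivefold differences in brightness predict toxicity in this setting.

Bleed every group, including vehicle, at about 12 hours and again at 48–72 hours, because neither time alone establishes safety. Add AST, and LDH as a nonspecific indicator of Kupffer cell death, since early ALT can rise moderately with all three capsids without separating them. Record particle doses too, as equal infectious doses can carry different capsid loads.

The evidence for an early-only rise is thin, and labs disagree about late injury, which can be severe. Check your own stocks first with a pilot against vehicle at 6, 12, 24, 48 and 72 hours, and keep an early and a late bleed whatever it shows.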